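It is easy to suppose that dissolving a tissue's supporting membranes with collagenase removes collagen IV from the mass spectrometry results, since standard searches overlook the fragments. It stays prominent, probably thanks to tough end domains that give strong signals.

Old spiders invite a similar mistake. After years in 95% ethanol without refrigeration, they can still supply RNA for thousands of genes, probably because dehydration protects pieces long enough to overlap. In each case, a remnant suffices.

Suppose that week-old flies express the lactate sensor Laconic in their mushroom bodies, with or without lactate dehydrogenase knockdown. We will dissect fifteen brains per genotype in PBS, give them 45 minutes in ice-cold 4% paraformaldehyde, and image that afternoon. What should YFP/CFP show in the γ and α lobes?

A destructive step precedes this measurement too, but the detector needs only part of the specimen. Fixative corresponds to collagenase or long storage, and the sensor to the remnant. Predicting identical ratios because lactate leaks away would underestimate what the slides hold. Differences persist, possibly because fixation preserves the sensor's conformation.

Their direction is a particular fact about these neurons. Expect a higher ratio, meaning less lactate, in knockdown γ lobes, and no change in α lobes. This suggests that γ neurons use the enzyme to maintain resting lactate. Score the lobes separately, with one value per brain for each, and confirm that brains bathed in 40 mM lactate before fixation read lower than PBS controls.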